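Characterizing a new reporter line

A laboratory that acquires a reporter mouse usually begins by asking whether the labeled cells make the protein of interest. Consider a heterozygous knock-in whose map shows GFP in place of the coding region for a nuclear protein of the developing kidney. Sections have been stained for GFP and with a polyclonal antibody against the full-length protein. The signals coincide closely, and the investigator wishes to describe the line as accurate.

Maps can omit native codons left in frame with GFP. If the antibody binds the resulting fragment, the reporter produces both signals wherever it is expressed. First compare confocal planes with wild-type tissue, watching for nuclear staining that has become cytoplasmic and follows GFP. Then sequence and translate the actual junction, and test any fusion by staining cells transfected with it. If it is recognized, disregard the overlap. Instead, compare how an independent cell-type marker overlaps with GFP in knock-ins and with native protein in age-matched wild types.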